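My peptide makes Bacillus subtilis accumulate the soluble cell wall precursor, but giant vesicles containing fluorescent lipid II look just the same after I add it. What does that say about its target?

It points to a block in the membrane stages of wall synthesis, and lipid II is still a good candidate. Unchanged vesicles only show that there is no visible clustering or deformation, and binding needn't cause either. Your peptide may also need calcium or anionic lipid. Check where the dye sits, too. It is usually on the stem lysine, where it may obstruct binding or clustering if your peptide contacts the pentapeptide.

The other main possibility is that it traps the carrier, either undecaprenyl phosphate or its pyrophosphate, as friulimicin and bacitracin do, respectively. Direct inhibition of an enzyme such as MraY or MurG is less likely, but would give the same accumulation.

I'd run an antagonism test next. Preincubate the peptide with unlabelled lipid II or each carrier at one, two and five molar equivalents, then add it to cells at about four times the MIC and see which restores growth. Include phosphatidylglycerol to control for charge. Rescue by both lipid II and the pyrophosphate carrier suggests that it recognises their shared pyrophosphate. Confirm any hit by ITC or liposome binding, and if nothing rescues, try in vitro MraY and MurG assays.

If you repeat the imaging, use labelled peptide and unlabelled lipid II, with 20% phosphatidylglycerol and about 1 mM calcium. A brighter rim than on vesicles lacking lipid II reveals binding even without clustering. Before ruling out clustering, try lipid II labelled at the far end of its tail, or AFM with unlabelled lipid II. Nisin, which should produce spots, is a handy check on your existing batch, though it can't show that your peptide tolerates the dye.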